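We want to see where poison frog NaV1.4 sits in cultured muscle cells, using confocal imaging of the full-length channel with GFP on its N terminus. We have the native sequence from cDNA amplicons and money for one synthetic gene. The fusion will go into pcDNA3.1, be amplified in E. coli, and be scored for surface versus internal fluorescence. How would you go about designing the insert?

Start from the fact that your signal reports on one small end of a long construct, all of which has to pass through bacteria. Long inserts can lose pieces there, probably because repeats or hidden promoters make intact copies unstable or costly to carry. A design aimed at high expression may leave those features in place.

In your construct, a deletion in the channel could spare the GFP. A truncated fusion might glow inside the cell, and you would conclude that the channel reaches the surface poorly.

I wouldn't spend your single synthesis on standard codon optimization, since poison frog NaV1.4 can still rearrange afterwards. The version that stays intact is one recoded to be as far from the native DNA as the same protein allows. The evidence covers only two related genes, so your fusion will need checking.

Go through the channel residue by residue, taking the synonymous codon that differs most from the frog's. Edit out any new repeats, promoter-like motifs, extreme GC content and rare-codon runs, and verify that the translation, including the GFP junction, is unchanged. Ask for synthesis exactly as submitted. Before imaging, confirm that the plasmid survives regrowth, and digest and fully sequence each batch.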